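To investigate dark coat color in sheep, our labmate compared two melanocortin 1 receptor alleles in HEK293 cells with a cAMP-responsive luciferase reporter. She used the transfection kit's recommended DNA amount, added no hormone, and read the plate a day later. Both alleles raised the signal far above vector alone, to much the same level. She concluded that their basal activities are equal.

Readings like these build up as cells keep making receptor, and once the downstream response is maxed out, a weaker allele can draw even with a stronger one. Her tie is therefore inconclusive. She should measure at roughly 9 hours, or repeatedly halve the receptor plasmid while keeping reporter and total DNA fixed. The right window for these cells is untested, so she must check that both signals are above vector and still rising. There, she should divide each by vector, compare those inductions, and verify matching receptor levels on a blot.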